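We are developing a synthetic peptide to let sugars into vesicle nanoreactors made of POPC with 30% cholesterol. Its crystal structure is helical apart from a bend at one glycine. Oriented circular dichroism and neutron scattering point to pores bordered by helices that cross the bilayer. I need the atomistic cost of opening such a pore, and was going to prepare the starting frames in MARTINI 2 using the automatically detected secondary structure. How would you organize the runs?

Override the automatic assignment so that the whole chain, including that glycine, is helical. Even one flexible residue can let a peptide lodge in the defect with both ends facing the same leaflet. Short atomistic runs rarely undo this, so opening may look tens of kJ/mol too expensive although the curve has settled. Any natural bend can return after backmapping.

Track opening with ξ, the smoothed share of slices occupied by water or phosphates in a cylinder through the bilayer. Starting with peptides on one face, bring ξ to 0.7 in 50 ns and stay there for 5 µs. Your cholesterol makes that wait especially important. If no peptide lines the defect, restart at 0.725. Continue to 1 in 500 ns stages about 0.1 apart.

Relax each window for 500 ns, convert it, and collect 50 ns atomistically, omitting the first 10 from histogram reweighting. Use three replicas and a peptide-free membrane.

Experience elsewhere is mixed, so verify in your lipids that tilt angles settle and that peptides span the pore before and after conversion.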